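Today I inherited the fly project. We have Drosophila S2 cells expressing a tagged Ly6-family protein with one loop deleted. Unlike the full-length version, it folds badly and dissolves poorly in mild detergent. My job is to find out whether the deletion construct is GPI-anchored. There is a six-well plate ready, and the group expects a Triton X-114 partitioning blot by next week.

The poor solubility bothers me. If aggregates enclose the lipid, some anchored protein will stay aqueous and I will misclassify it. I therefore need to unfold everything before the first split. I also need to get rid of the denaturant, because the phospholipase PIPLC may do nothing in 0.5 M guanidine. That first split can serve as my cleanup.

I will make 2% Triton X-114 for lysis and 0.1% for washing, both in PBS at pH 7.4. Every split means 10 minutes at 37°C and an unchilled 10-minute spin at 21,000 × g.

1. I lyse one well in 400 µL on ice for 30 minutes, clear it at 16,000 × g for 2 minutes at 4°C, and save some to split untreated.
2. In each of two tubes, I combine 120 µL lysate with 120 µL of 6 M guanidine hydrochloride and wait 45 minutes at room temperature.
3. I add 150 µL lysis buffer and 1,000 µL wash buffer, split, and take off all the aqueous layer.
4. I add 550 µL wash buffer to the remaining 50 µL or so and chill until clear. That leaves about 0.04 M guanidine.
5. I give one tube 8 U PIPLC and leave both for 2.5 hours at room temperature.
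6. I split again, add 30 µg BSA per phase, precipitate with methanol/chloroform, boil in SDS sample buffer, and blot equal proportions.

Comparing untreated and denatured samples will reveal any masking. To claim an anchor, I need PIPLC to deplete the detergent band, since transmembrane proteins partition there too. The aqueous gain may be faint because delipidated protein binds PVDF poorly.

The method rests on little evidence and may need adjusting for flies. I will reprobe for an endogenous anchored protein, and if that fails to move, I will add a wash and check the enzyme. I will not report a percentage anchored.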